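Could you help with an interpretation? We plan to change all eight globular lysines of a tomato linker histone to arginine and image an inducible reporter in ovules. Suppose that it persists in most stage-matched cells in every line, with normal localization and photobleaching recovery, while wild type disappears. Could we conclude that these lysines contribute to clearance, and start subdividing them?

Yes, for a reason that lies in the direction of your result. Many replacements in one fold can hide a stabilizing change, possibly by making the protein fragile. A histone block mutant can then vanish normally, and its domain gets wrongly dismissed. But that error requires a negative result, and your block would have persisted. Whatever its other substitutions do, they would not have concealed the effect.

Blocks remain useful when they stabilize the protein, so subdivide as planned. Test the best candidate alone against the other seven together, and score the fraction of cells retaining signal in each line. Persistence with only the single change would localize the effect to that residue.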